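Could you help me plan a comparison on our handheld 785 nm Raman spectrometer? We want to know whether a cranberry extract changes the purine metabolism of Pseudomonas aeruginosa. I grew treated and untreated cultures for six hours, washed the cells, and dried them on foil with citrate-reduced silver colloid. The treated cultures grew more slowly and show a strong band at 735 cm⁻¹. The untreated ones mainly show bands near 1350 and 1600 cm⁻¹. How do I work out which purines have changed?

First find out whether your untreated spectrum comes from purines at all. It could be pyocyanin. Washing removes the broth, but drying appears to release what the cells held at harvest, including metabolites they normally secrete. Pyocyanin can dominate in late exponential phase yet be insignificant earlier, and again later when the broth is blue-green. Your slower culture may simply not have reached that window. A handheld instrument reads the same dried deposit, so it faces the same problem.

1. Start both conditions at an optical density of 0.15. Harvest each in early exponential, late exponential and stationary phase. Try 3, 6 and 24 hours for untreated cells, and set the treated times from their own growth curve. This matters most.
2. Adjust every harvest to an optical density of 0.3 and confirm by plating. Compounds probably compete for limited silver sites, so unequal loading can change the pattern in ways that normalisation cannot undo.
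3. Wash the cells from 1 mL three times in water, mix with 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
4. Read the dried ring with a spot around 60 µm wide, or average many positions.
5. Compare whole spectra with standards on your colloid. Pyocyanin is usually quoted near 1350, 1560 and 1600 cm⁻¹, while guanine, adenine and uracil contribute near 663, 735 and 799 cm⁻¹.
6. Measure blank colloid, sterile medium with and without extract, the filtered final wash, and supernatant from an undried mixture of cells and colloid. Bands found only with dried cells support release during drying.
7. Run triplicates on three days, then compare treatments at a matched phase that reproducibly shows nucleobases.

The evidence for this timing is thin, and the pigment's origin inside cells is inferred, so let your own series decide.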